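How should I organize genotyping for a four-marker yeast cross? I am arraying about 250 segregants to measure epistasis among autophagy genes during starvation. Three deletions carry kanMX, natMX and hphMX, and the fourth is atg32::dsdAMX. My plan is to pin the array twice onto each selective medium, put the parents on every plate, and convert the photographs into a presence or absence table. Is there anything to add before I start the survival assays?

Add colony PCR at ATG32 for every segregant, whether or not it grows on D-serine. Three primers (flanking, within dsdAMX and within ATG32) can give each allele its own band size. Retest mismatches from single colonies and use the resolved calls.

This marker can be miscalled much more often than your other three, biasing your epistasis estimates. A second pinning repeats systematic errors, and parents cannot represent all sixteen genotypes. How often it happens is poorly established, so compare plates with PCR on your own medium before trusting plates alone.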